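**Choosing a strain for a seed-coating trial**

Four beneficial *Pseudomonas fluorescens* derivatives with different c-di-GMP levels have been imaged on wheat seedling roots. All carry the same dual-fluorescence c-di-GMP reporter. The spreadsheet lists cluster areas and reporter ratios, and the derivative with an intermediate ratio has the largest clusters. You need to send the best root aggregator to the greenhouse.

**Possible fault:** The ranking may reflect the reporter, which can disrupt clustering in the strain expressing it most, even after working in culture. You could discard your best candidate.

**Remedy:** Rank the derivatives on separate seedlings using constitutive GFP alone, at equal doses and times, counting empty roots too. Rethresholding the old images cannot restore clusters that never formed.

**Check:** This effect is not established on roots, so compare each derivative's cluster area, number and compactness across labels, starting with the strongest inducer. Keep reporter ratios only for derivatives that match.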